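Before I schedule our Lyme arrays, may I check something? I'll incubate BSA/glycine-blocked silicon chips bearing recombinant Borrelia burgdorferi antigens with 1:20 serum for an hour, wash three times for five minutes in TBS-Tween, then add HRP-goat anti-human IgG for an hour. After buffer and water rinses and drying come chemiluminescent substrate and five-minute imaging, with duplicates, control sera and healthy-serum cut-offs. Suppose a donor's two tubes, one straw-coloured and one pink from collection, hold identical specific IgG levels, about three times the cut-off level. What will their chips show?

Both should be clearly positive, at about three times the cut-off and within ordinary duplicate scatter of each other. The pink suggests mild haemolysis, and haem has peroxidase-like activity, so could it add light? It would have to remain on the chip until the substrate arrives. But you dilute it twentyfold, put it on a blocked surface, wash three times with detergent and rinse again after the conjugate. Any trace left is a feeble catalyst beside HRP. Nor should that little haemoglobin hinder IgG binding, and it would take a loss of roughly two-thirds of the signal to change the call. Go ahead and schedule them.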